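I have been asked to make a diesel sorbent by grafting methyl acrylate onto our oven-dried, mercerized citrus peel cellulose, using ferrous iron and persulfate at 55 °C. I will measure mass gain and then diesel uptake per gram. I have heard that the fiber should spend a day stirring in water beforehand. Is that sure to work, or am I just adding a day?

Yes, it works for grafting this fiber at this temperature. I can expect a gain above 80% with the soak and roughly 2% without it. The reason is unsettled, and diesel uptake will need its own measurement.

I will stir 0.5 g slowly in 100 mL of water for 24 h at room temperature. That same suspension goes to 40 °C for 10–15 min with equimolar ferrous ammonium sulfate and potassium persulfate. A few millimolar of each is only my opening guess. Then I will slowly add distilled monomer to 0.24 mol/L and hold 55 °C for 120 min under a condenser. I cannot economize here, because halving the time or the persulfate leaves a gain of about a tenth at best.

My instinct would be to purge with nitrogen or use less iron. With soaked fiber in this setup, purging brings no benefit, and halving the iron lowers grafting.

I will start the soak today, graft tomorrow, and test diesel uptake after a water wash, 72 h of acetone Soxhlet extraction, drying and weighing.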